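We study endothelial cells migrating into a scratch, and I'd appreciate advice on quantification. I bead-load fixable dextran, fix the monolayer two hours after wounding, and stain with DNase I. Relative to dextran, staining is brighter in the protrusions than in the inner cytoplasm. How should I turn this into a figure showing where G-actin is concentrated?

Only part of a DNase I image represents soluble actin. Pointed ends and mitochondria also bind the probe, and they stay behind when a living cell is extracted. Your bright protrusions could therefore reflect filament ends.

Scratch sister monolayers and process one as usual. Before fixing the other, give it 3–5 minutes in 1% Triton X-100 in osmotically matched cytoskeleton buffer with 10 µM each of phalloidin and taxol, followed by one wash. Stain both at 5 µg/mL and keep acquisition settings constant.

Outline protrusions and inner cytoplasm in about a dozen cells per group, avoiding nuclei because the probe binds DNA. Subtract background, then compute f = extracted mean/fixed-first mean for each region from the DNase I channel alone. Repeat with independent cultures.

Your figure should show f beside the protrusion-to-interior enrichment. If f peaks in protrusions, the enrichment may be artificial. If it peaks inside, you are probably underestimating it. Growth cones appear to behave the second way because of their central mitochondria, but the evidence is too narrow to assume that for endothelium.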